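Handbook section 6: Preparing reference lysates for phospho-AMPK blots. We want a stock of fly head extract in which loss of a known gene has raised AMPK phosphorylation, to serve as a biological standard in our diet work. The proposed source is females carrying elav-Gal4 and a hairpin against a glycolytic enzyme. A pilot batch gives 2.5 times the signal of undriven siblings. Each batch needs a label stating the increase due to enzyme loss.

1. Prepare the paired baseline extract from elav-Gal4 driving a luciferase hairpin, matched for background, vector, hairpin type and landing site. This matters most, because a neuronal hairpin with no target can itself lift phospho-AMPK about two- to threefold. Undriven siblings miss that contribution.
2. Include two or three driven hairpins against unrelated genes, to show how much lines vary. Retain undriven and driver-only flies.
3. Raise everything together and blot side by side for phospho-AMPK, total AMPK and a loading control, so that culture and gel differences do not masquerade as genotype effects.
4. Record normalized luciferase-hairpin signal divided by driver-only signal. This estimates the hairpin artifact, which needs checking here because the sparse evidence for it comes from males.
5. Label the batch with knockdown signal divided by luciferase-hairpin signal, including a confidence interval. Only this ratio allows for hairpin expression.
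6. Credit enzyme loss only if the signal clearly exceeds the control hairpins and a mutant or tissue-specific CRISPR agrees. Otherwise, mark the cause as undetermined.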